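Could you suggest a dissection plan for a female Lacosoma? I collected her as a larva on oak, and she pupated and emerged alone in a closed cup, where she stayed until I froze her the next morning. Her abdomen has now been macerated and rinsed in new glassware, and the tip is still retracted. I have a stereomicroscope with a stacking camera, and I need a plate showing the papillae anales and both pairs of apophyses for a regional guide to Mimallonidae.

Extend the terminal segments while they are still soft, stroking slowly rearward with a fine brush under the microscope. Good extension will do the most for your plate, because it separates structures that otherwise overlap. You can brush away scales and flush out residue as you go.

That order would be risky with a female who might have mated. Some mimallonids carry loose setae, apparently from the male, in pouches beside the papillae anales, and extension can push most of them out. Such a specimen needs photographs while retracted, and anything expelled must be saved. Yours emerged alone and stayed alone until frozen, so she has no male setae to lose, and routine preparation is right.

Once she is clean and extended, stain lightly, taking care not to tear any membranous sacs attached to the apophyses, since these belong to her own anatomy. Submerge the preparation and take ventral and dorsal focus stacks with a scale bar. Check that both pairs of apophyses are visible along their length, then store it in a labeled microvial of glycerol.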